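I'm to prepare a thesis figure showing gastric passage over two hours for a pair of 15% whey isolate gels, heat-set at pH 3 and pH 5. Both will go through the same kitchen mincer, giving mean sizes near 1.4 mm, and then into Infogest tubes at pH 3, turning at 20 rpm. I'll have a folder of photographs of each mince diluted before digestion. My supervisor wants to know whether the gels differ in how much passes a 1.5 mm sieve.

The photographs would tempt me to draw two overlapping curves, and that would be wrong. The pH 5 gel passes completely. The pH 3 gel also looks mostly small enough, but under this tumbling about a fifth of its nitrogen stays on the sieve from 30 to 90 minutes. My figure has to come from measured passage.

I'll set up duplicate digests of each gel for 30, 60, 90 and 120 minutes. The early tubes matter most, since the mismatch has vanished by the last time. I also need the nitrogen content of each fresh mince and a blank containing only enzyme and fluids.

At each time I'll pour the digest onto the sieve, rinse with the same small amount of water and collect the filtrate. I'll weigh aliquots straight away, as evaporation would nudge the answer upwards. After scaling the assay to the whole filtrate, I'll calculate 100 × (filtrate nitrogen − blank nitrogen) / nitrogen in the mince added. Then I'll compare each value with what the photographs predict.

My supervisor will ask why material stays behind, and I can't yet say. The acidic mince looks sticky and leaves clumps, but that is only appearance. The mean could also be hiding large single pieces that wear down slowly. If passage falls short, I'll first try photographing undisturbed digesta in its own fluid, sizing each clump as one object. That isn't known to predict better, so it gets checked against the sieve too. If the residue passes after gentle dispersal, that would suggest clumps, though I might just be breaking brittle pieces.

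I mustn't call the retention slower proteolysis. Early on, the pH 3 gel is actually the more hydrolysed, so any such claim needs free amino groups measured separately.

The method belongs in the caption, because with a reciprocating probe and gradual acidification towards pH 2, nearly all of this gel passes by 30 minutes. Wherever images and sieve disagree, I'll plot the sieve values and state the tumbling conditions.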